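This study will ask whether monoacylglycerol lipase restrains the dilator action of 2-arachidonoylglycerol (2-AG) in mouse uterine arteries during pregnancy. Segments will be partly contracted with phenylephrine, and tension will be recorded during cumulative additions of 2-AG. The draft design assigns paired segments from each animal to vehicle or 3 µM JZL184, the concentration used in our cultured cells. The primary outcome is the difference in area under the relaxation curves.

The proposed 3 µM is ten times the level above which JZL184 reportedly relaxes rat mesenteric arteries unaided. Such relaxation could inflate our primary outcome, even if extra phenylephrine restored tension. We will therefore begin with 300 nM for 40 minutes, allowing covalent inhibition to accumulate. Because that threshold is poorly documented and may differ in mice, we will first follow contracted segments given only inhibitor or vehicle for a full curve's duration, lowering the concentration if the inhibitor reduces tone. Absent potentiation will prompt an enzyme assay or longer incubation before any increase.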